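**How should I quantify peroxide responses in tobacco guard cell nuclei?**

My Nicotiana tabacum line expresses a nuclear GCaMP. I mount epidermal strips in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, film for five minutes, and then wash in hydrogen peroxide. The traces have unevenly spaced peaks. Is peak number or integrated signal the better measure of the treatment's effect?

Report both, after finding out whether your bath produces peaks by itself. Arabidopsis guard cell nuclei can fluctuate in response to only 20 µM CaCl₂, even alongside 50 mM KCl. If tobacco behaves similarly, both measures will mix that activity with the peroxide response. The evidence covers only one nuclear sensor in Arabidopsis, so your combination needs its own check.

Open the stomata in your present bath, then film mock treatments with and without CaCl₂ for your entire recording time. If both stay flat, your bath is fine. If only the strips without calcium stay quiet, collect new baselines in that solution and deliver peroxide in it too. Minimize time without calcium and make sure the cells still respond.

Peroxide responses can depend on calcium entry. If yours do, add calcium back with the peroxide and compare against adding back calcium only.

Finally, convert fluorescence to y = (F − F₀)/F₀ using the baseline average, count peaks above your noise, and integrate by adding (y₁ + y₂)(t₂ − t₁)/2 for each frame interval.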